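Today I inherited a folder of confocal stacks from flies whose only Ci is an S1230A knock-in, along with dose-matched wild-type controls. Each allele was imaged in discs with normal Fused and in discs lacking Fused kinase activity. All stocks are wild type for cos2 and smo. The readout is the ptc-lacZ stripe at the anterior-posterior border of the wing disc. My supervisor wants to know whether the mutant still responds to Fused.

A missing Fu site makes me pause, because activated Fu can inhibit such variants in clones lacking Cos2, even while stimulating intact Ci. These discs have Cos2, though, and I am measuring normal border signaling, so that concern does not apply. The straightforward comparison is right. I will divide each stripe's intensity by the wild-type border intensity from the same experiment, then subtract activity without the kinase from activity with it. A clearly positive difference means the mutant responds, and the control will show how large a normal response is.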